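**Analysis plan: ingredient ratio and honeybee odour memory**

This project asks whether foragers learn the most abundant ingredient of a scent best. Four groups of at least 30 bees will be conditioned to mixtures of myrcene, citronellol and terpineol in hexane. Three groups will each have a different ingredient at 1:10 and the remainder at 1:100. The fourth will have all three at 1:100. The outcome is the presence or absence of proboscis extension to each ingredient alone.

The natural first choice is to present ingredients at their training concentrations. However, strong stimuli can elicit extension from weak memories, making all ingredients resemble the blend. Our main readout will therefore be at 1:1000, tenfold below the lowest training concentration.

Support for this level comes from a single odorant trio, so we will pilot it, lowering it if all ingredients match the blend and choosing an intermediate level if responding collapses. Separate bees must learn and discriminate each odorant at the final dilution.

Each ingredient will be presented unrewarded at 1:1000, 1:100 and then 1:10, randomised within levels. Intervening blend trials will carry a 0.5–1 second reward. Bees that stop responding to the blend will be excluded and counted.

Within groups, Cochran's Q will precede nine McNemar comparisons against the blend, each at 0.05/9 = 0.0056. We will report all proportions, because nonsignificance does not establish equality. If abundance drives learning, the advantage at 1:1000 should follow the dominant ingredient. Comparisons across dilutions will remain descriptive, since ascending order confounds concentration with additional training.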